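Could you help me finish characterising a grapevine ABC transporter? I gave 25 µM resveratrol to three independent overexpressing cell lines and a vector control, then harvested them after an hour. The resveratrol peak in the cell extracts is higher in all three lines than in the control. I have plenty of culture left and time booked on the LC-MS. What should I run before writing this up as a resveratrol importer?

The customary test treats a bigger cellular resveratrol peak as uptake, but it overlooks everything the cells have attached to sugar. When glycosylation is fast, those products can far outweigh the parent. An exporter can deplete them while the free compound rises, and independent lines would all mislead you in the same way. I would leave the direction open until you have done the following.

1. Run fed and unfed control cells on the LC-MS to identify derivatives and the stilbenes that grape cells make themselves. Look for gains of 162.053 Da per hexose, allowing for isomers. If conversion is negligible, resveratrol in cells and medium is all you need.
2. Repeat the feeding at matched cell density, with any induction applied to every culture. Filter, and freeze both cells and medium at once.
3. Extract the cells in acidified methanol. Measure parent and conjugates in both fractions, calibrating the glycosides with a glycoside standard such as piceid.
4. Express everything as moles per flask, allowing for background. Add parent and conjugates to get a cell total, C, and a medium total, M. Calculate retention as C/(C + M) and recovery as (C + M)/dose. Resolve any difference in recovery between lines, since it could masquerade as transport.
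5. Base your conclusion on these totals. Higher retention with less in the medium supports your importer. Lower retention with more in the medium supports export, whatever the free peak does. Equal retention with a shifted ratio of free to conjugated compound points to metabolism or compartmentation.

Afterwards, compare the protein's enrichment in plasma membranes over microsomes with that of H⁺-ATPase, as weaker enrichment suggests an internal pool. If you can obtain silenced plants, losing an exporter should reduce secretion and increase stored conjugates. Establishing which form is carried would take a cell-free system, such as purified protein in liposomes.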